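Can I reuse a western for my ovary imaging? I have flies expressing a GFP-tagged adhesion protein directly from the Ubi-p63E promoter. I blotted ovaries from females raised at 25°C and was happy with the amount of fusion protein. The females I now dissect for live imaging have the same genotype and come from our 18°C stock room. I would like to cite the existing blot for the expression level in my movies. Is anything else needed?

Blot ovaries from both rearing temperatures side by side, with a twofold dilution series. Divide the loading-normalized signal at 18°C by that at 25°C, and repeat with independent rearings. Your existing blot may understate the level in your movies, because Ubi-p63E can give more protein at 18°C, opposite to the GAL4/UAS trend. That is known for co-expressed MSL1 and MSL2 at 86Fb, so your fusion needs its own check. If the ratio stays near one, cite the old blot. Otherwise, report the 18°C level or image females raised at 25°C.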